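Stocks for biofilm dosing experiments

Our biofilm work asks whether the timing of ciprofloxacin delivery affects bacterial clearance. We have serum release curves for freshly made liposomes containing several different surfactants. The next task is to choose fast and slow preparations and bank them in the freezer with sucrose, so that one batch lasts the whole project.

1. Make the fast preparation fresh, using 0.2–0.4% polysorbate 20 under hypotonic conditions. Fresh curves do not describe banked stock, because freezing crystallizes the entrapped drug and cuts its release rate by about half.
2. Bank only with a surfactant that survives freezing, starting with polysorbate 20 or Brij 30. Sucrose does not reliably prevent agglomeration with polysorbate 80, so even close relatives need testing.
3. Pilot several concentrations at 12.5 mg/mL drug and 90 mg/mL sucrose, about 4:1 sugar to lipid by weight. Too little sugar allows clouding. After thirty minutes, freeze 1 mL aliquots in liquid nitrogen.
4. Thaw at room temperature and vortex. Reject stocks showing deposits or rising turbidity over thirty minutes, as these signal instability.
5. Assay promptly beside unfrozen and surfactant-free frozen controls, because this guidance comes from one formulation. From percent free drug at zero and thirty minutes, record R0 and 100 × (R30 − R0)/(100 − R0).
6. Assign treatments using both numbers. Surfactant in thawed stock chiefly raises R0, so better clearance could reflect the initial burst and be wrongly credited to faster release.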